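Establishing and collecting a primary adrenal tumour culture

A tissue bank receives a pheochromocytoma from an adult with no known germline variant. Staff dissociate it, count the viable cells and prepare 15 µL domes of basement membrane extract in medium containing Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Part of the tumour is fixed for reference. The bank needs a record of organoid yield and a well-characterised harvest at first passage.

Image, feed and harvest the whole well, because the organoids may form outside the dome. A few cells leave the matrix in the first week, and small organoids appear beyond it at about two weeks. Inside, a web forms at around three weeks and contracts into a dense cluster at around four. Attending only to the dome risks losing the organoids and banking that cluster in their place.

1. At plating and every week, save a wall-to-wall 4× tile scan that includes the floor and the depth of the dome. Record the original dome outline, and photograph emerging structures at 10× or 20×.
2. Before each feed, see whether outside organoids are attached or loose. Withdraw medium gently by hand from a clear place, and inspect it before discarding it.
3. Count outside organoids, inside organoid-like structures and dense clusters separately. Use the same size threshold for every donor, and exclude aggregates visible at plating. Divide organoids by viable cells plated, giving location and culture day. Dense clusters do not enter this figure.
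4. Allow five to nine weeks for first passage. Slow growth at six weeks does not establish failure.
5. At harvest, keep the medium and rinse organoids from the surrounding floor. Only then dissolve the dome. Collect dense clusters under their own label, since they express similar markers but have an unknown role.
6. Scan the empty well, and compare the number recovered with the last count.
7. Compare an aliquot with the original tumour for synaptophysin, chromogranin A, SOX10 and nestin, as counts cannot establish identity. Expect weaker chromaffin markers and declining metanephrine secretion.

The evidence for this pattern is sparse. The handling steps are inferred precautions, the loss from dome-only counting is unmeasured, and recovery after freezing has not been shown. Other genotypes, media or formats may differ, so narrow the imaging area only after your own scans have located the growth.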